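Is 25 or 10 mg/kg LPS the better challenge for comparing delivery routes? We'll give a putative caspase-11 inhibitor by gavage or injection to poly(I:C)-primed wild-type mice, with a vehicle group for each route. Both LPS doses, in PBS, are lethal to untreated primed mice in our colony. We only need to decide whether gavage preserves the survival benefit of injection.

Unequal handling stress is the obvious objection, but each route has its own vehicle control. The design also resembles one that causes trouble, in which an outcome relies on two pathways and its prevention is attributed to just one. At 10 mg/kg, even primed mice can need TLR4 as well as caspase-11 to succumb. Anyone claiming caspase-11 inhibition therefore needs a dose that also kills *Tlr4*−/− mice, perhaps 25 mg/kg.

That error arises only when survival is used to name the target, and your question doesn't involve one. Your compound may well protect partly through TLR4, but gavage either preserves the benefit or it doesn't. The higher dose would probably shrink the rescue, so you would need more animals to see a difference between routes. Use 10 mg/kg with the four groups you planned.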